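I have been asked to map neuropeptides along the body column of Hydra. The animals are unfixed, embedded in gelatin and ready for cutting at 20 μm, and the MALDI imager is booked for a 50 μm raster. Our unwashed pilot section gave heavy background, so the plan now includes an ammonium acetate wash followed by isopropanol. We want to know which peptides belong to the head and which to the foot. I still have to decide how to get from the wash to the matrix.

That thin body wall worries me. Evaporating liquid pulls on pore walls, so either nitrogen or a desiccator could open cracks big enough to distort my map. I will move the slides, still wet with isopropanol, into an isopropanol-filled critical point dryer, exchange into liquid CO₂, hold above 1200 psi and 31 °C for four minutes, and vent slowly while warm. With no meniscus, cracking should fall while peptides stay localized. Support is only qualitative and from planarians, so I will check cracks, peptide intensity and off-tissue signal against ordinarily dried neighbors.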